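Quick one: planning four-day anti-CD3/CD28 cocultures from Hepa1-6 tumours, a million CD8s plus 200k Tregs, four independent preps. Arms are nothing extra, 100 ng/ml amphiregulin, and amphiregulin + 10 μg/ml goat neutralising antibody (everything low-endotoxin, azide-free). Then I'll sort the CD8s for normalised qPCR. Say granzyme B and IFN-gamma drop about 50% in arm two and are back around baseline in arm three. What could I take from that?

My first question is whether the antibody could raise granzyme B and IFN-gamma on its own, making an unrelated boost look like neutralisation. To do that, goat IgG would have to roughly double both transcripts and happen to land them near baseline across four preps. The usual troublemakers, endotoxin and azide, are dealt with. These cultures should have few Fc-receptor-bearing cells, they are already strongly stimulated through CD3 and CD28, and four days is too short for a meaningful primary response to goat protein. At 10 μg/ml, a nonspecific effect that large seems unlikely. Normal goat IgG would be a tidy confirmation, but its absence wouldn't overturn my reading.

Neutralisation is also reasonable on the amounts. I get roughly 5–10 nM amphiregulin against about 67 nM antibody, a useful excess for a neutralising reagent. The antibody may block some endogenous amphiregulin too, but that is still on target, and the lack of an overshoot suggests that the endogenous contribution is not large.

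Then I wonder which cell is responding. Sorting the CD8s and normalising the qPCR means the drop shouldn't just reflect fewer CD8s or dilution by Treg RNA. Every arm contains Tregs, though, so I can't separate stronger Treg suppression from a direct effect on CD8s. That limits the mechanism I can claim, without weakening the effect itself.

I'd take the result as good evidence that added amphiregulin roughly halves granzyme B and IFN-gamma mRNA in CD8s in these cocultures, and that the antibody reverses this by neutralising it. It fits amphiregulin enhancing Treg suppression. To claim that Tregs mediate it, I'd add CD8s alone with and without amphiregulin, and to claim reduced effector function, I'd measure protein or killing.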